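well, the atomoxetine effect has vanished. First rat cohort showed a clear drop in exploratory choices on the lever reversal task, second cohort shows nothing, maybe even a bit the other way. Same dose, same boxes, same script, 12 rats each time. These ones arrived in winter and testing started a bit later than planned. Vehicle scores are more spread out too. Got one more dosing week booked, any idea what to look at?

My best bet is that the first cohort overestimated the effect, with a noisier second cohort obscuring whatever remains. Twelve rats can easily do that. Estimate the treatment by cohort interaction and its confidence interval first, because the two results may be less contradictory than they look.

If they really differ, I'd check these in order:

- The baseline may have changed. Plot each rat's drug effect against its pre-dosing performance, since atomoxetine can act differently in good and poor performers. Avoid using the same vehicle scores on both axes, which creates a spurious correlation. If scores were still drifting, train to stability before dosing.
- Motivation may differ. A later start can mean heavier rats, and atomoxetine reduces appetite. Compare percentage of free-feeding weight, omissions and latencies, then match the first cohort's restriction and testing time.
- Exposure may have differed. Check lot, salt versus base calculation, current weights and injection interval, and make fresh solution. If slowing or reduced intake appeared in cohort one but not two, move this to the top.
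- The score may be unstable. Fit both cohorts identically and compare raw win-stay and lose-shift rates. If those agree across cohorts while the index doesn't, suspect the fitting. Habitual presses on the old lever also count as exploratory, so score the pre-reversal plateau and post-reversal trials separately. If the original drop was confined to the old lever after reversal, it may have been weaker habit or faster relearning.

Winter itself is a weaker lead, though room temperature and lighting logs are quick to check. Also test the levers and feeders if the odd scores cluster by box.

For the remaining week, I'd run a blinded, counterbalanced crossover of vehicle and the original dose in all 12 rats, twice each if your washout allows, with the outcome and exclusions fixed beforehand. Adding doses would spread the data too thin. Run a few vehicle sessions beforehand, and move the booking if performance is still unsettled.

If baselines are stable, the drug is clearly active and exploration still doesn't move, report both cohorts with the pooled estimate and treat the original effect as unconfirmed.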